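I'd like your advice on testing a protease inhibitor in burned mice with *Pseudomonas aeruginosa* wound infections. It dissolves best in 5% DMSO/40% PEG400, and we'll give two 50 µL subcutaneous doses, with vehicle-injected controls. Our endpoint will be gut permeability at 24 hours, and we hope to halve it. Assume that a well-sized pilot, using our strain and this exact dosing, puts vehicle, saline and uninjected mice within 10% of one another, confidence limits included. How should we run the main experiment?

Run it as you propose, in DMSO/PEG400. This vehicle is a concern when the injections themselves move the endpoint, as they do in infected, burned male mice given seven 100 µL doses within 19 hours. There, gut leak falls by about half without any drug, and an untreated comparison flatters the compound.

Your assumed pilot answers that concern for your own schedule and endpoint. Its confidence limits exclude any shift that would matter beside a halving. It doesn't matter that the cause under heavier dosing, solvents or fluid, is still undecided, because neither has a meaningful effect under your conditions.

1. Prepare the inhibitor and control solutions from one batch of vehicle, and confirm that the inhibitor stays dissolved through the dosing period.

2. Choose the smallest reduction worth detecting, Δ, and take the standard deviation, SD, from the pilot's vehicle group. About 16 × (SD/Δ)² animals per arm gives 80% power at a two-sided 5% level. Add an allowance for expected losses.

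3. Randomize infected mice to inhibitor or vehicle, balancing the arms across cages and days.

4. Give both arms two 50 µL injections at the site and times used in the pilot. Provide the same analgesia and supportive fluids, and apply the same humane endpoints.

5. Measure permeability at 24 hours, with identical tracer timing for every mouse and with the assay operator unaware of the groups.

6. Compare inhibitor with vehicle and report the effect with its 95% confidence interval. Account for any animals removed early.

7. Describe the pilot in your methods as supporting this regimen and endpoint.

Moving to a cyclodextrin would cost more animals and might dissolve your compound less well, with nothing to gain. Keep the vehicle that dissolves it best and start the two-arm experiment.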